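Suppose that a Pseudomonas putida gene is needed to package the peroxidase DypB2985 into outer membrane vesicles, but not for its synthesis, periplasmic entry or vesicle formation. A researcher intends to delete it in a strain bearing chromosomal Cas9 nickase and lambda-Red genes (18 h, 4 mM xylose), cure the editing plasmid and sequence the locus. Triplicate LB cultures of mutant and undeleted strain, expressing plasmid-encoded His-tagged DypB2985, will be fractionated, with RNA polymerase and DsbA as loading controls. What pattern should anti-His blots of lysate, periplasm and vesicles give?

I picture the enzyme being made, entering the periplasm and then being loaded into vesicles. The supposed gene acts only at the last step, so its deletion should leave the upstream pools intact while the cells go on releasing vesicles that lack this cargo.

Could the chromosomal Cas9 nickase and lambda-Red genes distort that? They might impose some burden, but the xylose induction belongs to the editing step, and the test cultures grow later in LB. Curing the editing plasmid should also remove the guide that directs the nickase. More importantly, the undeleted strain carries the same machinery, so any modest effect on peroxidase expression is shared. To change the answer, it would have to abolish detectable packaging in the parent or interact specifically with the deletion. I see no reason to expect either, and the lysate and parental vesicle lanes would expose a gross problem.

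I also ask whether the blocked enzyme should pile up in the periplasm. That would be obvious only if vesicles normally removed a large share of the pool. They usually carry away a small share, so an unchanged periplasmic band would be entirely consistent with a packaging defect.

I therefore expect anti-His bands of similar strength in mutant and parent lysates, similar or slightly stronger periplasmic bands in the mutant, and a vesicle band that is clear in the parent but absent or much weaker in the mutant. RNA polymerase should be comparable between lysates and essentially absent from clean periplasm and vesicles, while DsbA should be comparable between periplasmic samples. With equivalent amounts of vesicles loaded, that selective loss from the vesicle lane is the pattern expected for a gene needed for packaging.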